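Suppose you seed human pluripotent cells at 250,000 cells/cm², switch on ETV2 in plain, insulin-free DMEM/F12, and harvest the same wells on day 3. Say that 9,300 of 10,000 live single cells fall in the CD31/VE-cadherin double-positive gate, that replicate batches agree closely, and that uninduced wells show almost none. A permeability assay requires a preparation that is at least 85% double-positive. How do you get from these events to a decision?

Start with what produces a positive event. A cell expresses the factor, responds under the culture conditions it was given, and displays both markers at harvest. Call the fraction of such cells p. The cytometer samples n cells and finds k positives, so the estimate is p = k/n, with a counting error of √[p(1 − p)/n].

It follows that p describes the factor and its conditions together. That matters when a low value is used to rank or dismiss a factor, because another base medium or day 2 replating can reveal much more conversion. These cells, however, receive ETV2 at high density in plain DMEM/F12 without insulin, where it converts efficiently in undisturbed wells. The decision also concerns the very preparation being measured, so the ordinary estimate is the quantity you need.

Substituting gives p = 9,300/10,000 = 0.93. The counting error is √(0.93 × 0.07/10,000), or about a quarter of a percentage point, against a margin of eight points. Background is negligible and the batches agree. Report 93% and use the cells in the assay.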